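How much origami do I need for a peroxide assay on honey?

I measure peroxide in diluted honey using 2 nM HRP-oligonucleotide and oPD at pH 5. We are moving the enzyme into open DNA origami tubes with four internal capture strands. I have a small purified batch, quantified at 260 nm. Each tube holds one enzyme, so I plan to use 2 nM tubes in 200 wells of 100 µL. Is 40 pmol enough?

Best answer: You cannot tell until you measure the tubes' activity against your free conjugate. Absorbance at 260 nm counts tubes whether or not they contain HRP, and confinement may change how fast the enzyme works.

At pH 5, tubes can be about fivefold less active per mole with oPD, and worse with TMB, even with four capture strands. Occupancy behind that estimate is unknown, so individual enzymes need not be slower. Results are also mixed: HRP in well-loaded closed cages can approach ten times free turnover with ABTS at pH 7.5. The reason for the difference is untested, so check your own construct.

1. Keep all four capture strands, since using only one can cost about two thirds of the rate.
2. Prepare a 2 nM free conjugate reference, adding empty origami that cannot capture enzyme. Match pH, salts, solvent, oPD, peroxide and honey content across wells.
3. Take tubes without capture strands through loading and purification. This control reveals leftover free HRP, which can dominate the signal.
4. Test independently loaded batches at 0.2, 0.6, 2, 10, 20, 40 and 80 nM.
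5. From blank-corrected initial slopes, calculate r = (tube slope / tube concentration) / (free slope / free concentration).
6. Use tubes at 2 nM / r. Do not correct again for occupancy, because r includes it.
7. Calculate pmol as nM × µL per well × wells / 1000. Add pilots and repeats, then divide by purification recovery to size the scaffold order.
8. Confirm the colour at your usual reading time.

If r were 0.2, your wells would need 10 nM tubes, or 200 pmol. Treat that only as a downside budget until you have measured r. Extra oPD is unlikely to rescue a weak batch, because the Michaelis constant tends to change only moderately.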